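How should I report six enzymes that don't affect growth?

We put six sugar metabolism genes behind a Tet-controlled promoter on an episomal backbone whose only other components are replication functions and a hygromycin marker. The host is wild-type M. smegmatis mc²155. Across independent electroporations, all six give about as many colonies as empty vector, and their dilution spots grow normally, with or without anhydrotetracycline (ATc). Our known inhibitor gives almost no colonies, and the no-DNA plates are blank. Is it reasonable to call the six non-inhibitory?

Best answer: Yes, at the expression achieved.

Negatives from a Tet promoter can mislead when the cells contain TetR. ATc does not always release that repressor completely, so protein can stay below the amount needed to impair growth. However, your host is wild type and your backbone has no tetR gene. Your promoter is already free of TetR repression, and the ordinary comparison with empty vector is the right reading. Finish the analysis as follows.

1. Confirm from your records that each comparison used equal DNA amounts and one batch of competent cells. Your blank plates show that selection worked, and the known inhibitor behaved as expected.

2. Convert the counts to colonies per microgram, allowing for dilution and the fraction plated. Divide each value by the empty-vector value from the same run. Your ratios will be near one, far from the roughly hundredfold loss that would suggest inhibition. Those yields also show that the six DNA preparations are sound.

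3. Document colony size and spot growth at matching incubation times. Normal growth belongs in the report because colony counts alone could overlook a strain that grows slowly.

4. Sequence the promoter and insert from transformants of each construct. This routine check establishes that the healthy cells carry intact expression cassettes.

5. If an important conclusion depends on one enzyme, compare a tagged version by Western blot with a similarly tagged known inhibitor, sampled shortly after induction in a strain that can maintain it. Some proteins remain scarce even from an unrepressed promoter, and finding their RNA would not settle that question.

6. Report each intact construct as "non-inhibitory at the expression achieved," giving the host, promoter, medium and replicate ratios.

You have no reason to raise the ATc dose or repeat the screen in another host, since these cells have no TetR to release or remove.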